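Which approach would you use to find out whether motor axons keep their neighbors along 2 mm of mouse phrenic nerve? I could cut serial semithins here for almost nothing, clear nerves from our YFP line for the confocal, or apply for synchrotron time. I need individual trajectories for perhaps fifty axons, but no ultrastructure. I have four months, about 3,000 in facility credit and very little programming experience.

I would clear the YFP nerves and use the confocal, since this thin nerve can be imaged whole without aligning sections.

1. Check that your line labels nearly all motor axons, as sparse labeling hides neighbors.
2. Fix one nerve straight in 4% paraformaldehyde and use aqueous clearing, such as CUBIC, to preserve YFP.
3. Image 300 µm of its length with a suitable immersion objective, at roughly 0.2 µm pixels and 0.5 µm steps. Use that session to estimate total cost.
4. Trace ten adjacent axons in Fiji's SNT, which needs no programming. If they stay distinct, scale up and compare neighbors every 100 µm.

If axons remain inseparable after three weeks, switch to serial semithins, which resolve them well but mean about 2,500 sections at 0.8 µm. If you trace these by region growing and many axons are under about 4 µm, budget for every section, since skipping tends to lose small axons and add corrections overall. Synchrotron access is too uncertain for four months.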